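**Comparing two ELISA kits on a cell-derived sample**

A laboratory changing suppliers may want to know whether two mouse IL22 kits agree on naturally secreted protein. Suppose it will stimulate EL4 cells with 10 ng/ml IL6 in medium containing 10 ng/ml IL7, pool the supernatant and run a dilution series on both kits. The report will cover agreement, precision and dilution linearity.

Proceed with an ordinary split-sample comparison. IL7 does amplify IL6-induced IL22 in EL4 cells without inducing any alone, so an experiment assigning secretion to IL6 could not simply subtract an IL7-only baseline. Here, however, the cells merely supply the analyte, and both kits receive the same material whichever cytokine drove its release. No IL7-free culture is needed.

Run identical aliquots in replicate, subtract each kit's blank and read concentrations from its own standard curve. Adopt the new kit if agreement, precision and linearity meet limits set beforehand.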